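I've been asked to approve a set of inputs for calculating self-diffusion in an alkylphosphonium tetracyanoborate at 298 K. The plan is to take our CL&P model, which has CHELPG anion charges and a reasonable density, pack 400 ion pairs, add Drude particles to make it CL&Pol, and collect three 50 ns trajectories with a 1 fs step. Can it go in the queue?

We would be moving fitted parameters into a model that asks more of them. A fit to something observed from outside can leave the interior values loosely determined, since many combinations give nearly the same answer. That may do little harm until a new part of the model starts responding to those values.

CHELPG fits the potential outside the anion, whose boron and carbons lie buried. The new part is the induced dipoles, which probably amplify errors in the local field. That argument wouldn't tell me the direction, but for this liquid it is known: the anions aggregate, and both ions diffuse roughly four to seven times too slowly. We would report a fluid liquid as a sluggish one, and our good nonpolarizable density is no protection.

So it isn't ready, and the anion needs atomic dipole moment corrected Hirshfeld (ADCH) charges. I'll run the analysis in Multiwfn on the optimized anion's wavefunction, average equivalent atoms, and enforce q_B + 4q_C + 4q_N = −1 without scaling. These go into the topology before the Drude particles, so that each core and its Drude sum to the ADCH value. I'll scale Lennard-Jones well depths for cation–anion pairs only, and read the generated coefficients to confirm it. Production can start once a pilot shows no growth in close anion–anion contacts and agrees with experimental density and diffusion.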